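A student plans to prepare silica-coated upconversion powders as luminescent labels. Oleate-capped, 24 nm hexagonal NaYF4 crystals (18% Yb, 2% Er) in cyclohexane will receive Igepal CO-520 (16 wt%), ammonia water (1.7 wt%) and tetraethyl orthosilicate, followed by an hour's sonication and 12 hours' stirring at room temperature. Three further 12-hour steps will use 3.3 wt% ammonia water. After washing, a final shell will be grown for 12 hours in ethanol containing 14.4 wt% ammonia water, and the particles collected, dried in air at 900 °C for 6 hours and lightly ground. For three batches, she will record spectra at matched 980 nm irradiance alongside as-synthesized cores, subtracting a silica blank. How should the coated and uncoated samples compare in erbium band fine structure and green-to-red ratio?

Erbium's fine structure reflects its crystal field, while the green-to-red ratio depends on host phonons and energy transfer between dopants. Room-temperature coating, including sonication and ammonia, should leave the hexagonal lattice intact. Six hours at 900 °C will not. Hexagonal NaYF4 becomes cubic at roughly 700 °C, and hot silica and air promote fluorine loss and conversion to silicates or oxyfluorides.

The coated powders should therefore show different fine structure and a changed green-to-red ratio, probably with weaker, redder emission, although the ratio depends on which phases form. Subtracting a silica blank cannot correct this. To preserve the cores' fine structure, she should dry at about 60 °C and confirm the phase by X-ray diffraction.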